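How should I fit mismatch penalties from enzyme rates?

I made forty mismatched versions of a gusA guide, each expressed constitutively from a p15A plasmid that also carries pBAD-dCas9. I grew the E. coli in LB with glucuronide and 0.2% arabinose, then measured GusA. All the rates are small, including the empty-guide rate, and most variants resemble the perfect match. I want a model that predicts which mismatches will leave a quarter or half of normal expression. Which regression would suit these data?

GusA activity responds to the sugar in the medium as well as to the guide. At 0.2%, arabinose can hold it low, probably by catabolite repression, so intermediate and strong guides crowd together near background. Any regression would read that crowding as mismatch tolerance. Normalizing to an arabinose-treated control cannot recover the missing differences.

Collect the rates again with no arabinose. Basal pBAD expression can provide enough dCas9 for roughly hundredfold repression.

First grow the empty-guide and perfect-match strains for three hours at 37°C in selective LB with 1 mM p-nitrophenyl glucuronide (pNPG), alongside an empty-guide culture lacking pNPG. Wash, permeabilize, and measure initial rates per OD600. Look for about a hundredfold rise with pNPG, largely reversed by the perfect match. Leak varies among constructs, so this check matters. Only if fully matched guides are weak should you try traces of arabinose, keeping to doses that spare control activity.

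Then rerun all forty variants with replicates, fit log(variant rate / induced control rate) against mismatch position, and retest those predicted to leave 25% or 50%.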